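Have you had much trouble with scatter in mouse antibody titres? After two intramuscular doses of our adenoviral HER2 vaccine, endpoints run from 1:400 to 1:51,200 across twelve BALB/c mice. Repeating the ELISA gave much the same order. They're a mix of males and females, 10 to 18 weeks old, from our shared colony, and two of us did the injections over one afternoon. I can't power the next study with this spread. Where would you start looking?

I'd start with the injections, since a 128-fold spread is large and your repeat ELISA points to real differences between mice. Plot log titres by operator, dosing order, sex, age and cage.

- An operator effect suggests missed muscle or leakage. Practise with dye on cadavers, then have one person inject 25 µl per quadriceps under brief anaesthesia.
- Females often respond more strongly, so balance by sex and use mice aged 8 to 10 weeks.
- A decline through the afternoon suggests vector decay. Keep it on ice and dilute it fresh hourly.
- Low responders may have had adenovirus before. Prior Ad5 usually lowers titres to antigens later encoded by Ad5, though this varies between labs, so check colony records and test prebleeds for anti-vector antibodies.

Then pilot eight purchased mice and power on their log titre SD. If scatter persists, try threefold more vector, as threshold doses give erratic responses.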